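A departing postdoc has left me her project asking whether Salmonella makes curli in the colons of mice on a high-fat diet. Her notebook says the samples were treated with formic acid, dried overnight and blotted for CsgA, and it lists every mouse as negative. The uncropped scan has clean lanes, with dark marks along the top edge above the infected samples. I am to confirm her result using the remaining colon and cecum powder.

Those dark marks lie where the wells were, and only infected mice have them. They could be curli that her single acid treatment failed to break apart. Once is usually enough for cultures, but fibers in tissue can hold together and yield no monomer at all. Simply repeating her work could reproduce a false negative.

I'll boil 50 mg of powder in SDS sample buffer, collect and wash the pellet, and then put it through three complete rounds. Each means 500 µL of fresh 90% formic acid added in the hood, an hour at −80°C and 24 hours on the acid-safe lyophilizer. After resuspending and spinning, I'll load promptly without boiling and make sure the wells reach the membrane.

The basis for choosing three is modest, so untreated and once-treated portions will run alongside. If I'm right, the marks should fade as bands emerge near 16 and 32 kDa, while uninfected tissue stays blank. Anything still confined to the top gets extra rounds before I give a verdict.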